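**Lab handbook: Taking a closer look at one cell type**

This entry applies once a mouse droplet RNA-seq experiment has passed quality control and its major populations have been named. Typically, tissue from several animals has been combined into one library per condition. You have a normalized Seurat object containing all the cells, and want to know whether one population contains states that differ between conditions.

Common practice is to subset immediately and ignore mitochondrial, ribosomal, sex and dissociation genes. This overlooks other genes that vary by library and can create apparent condition-specific states, even when ambient contamination is low.

1. **Add Cmss1, Cdk8, Gm42418 and Malat1 to those standard exclusions.** Cmss1 and Cdk8 seem innocuous but can increase across a whole library. Verify the symbols, since annotations differ. In transgenic lines, consider the overexpressed gene and its pseudogenes, which can sort cells by genotype alone.

2. **Contrast the libraries within every major population before subsetting.** Flag genes with a shared direction in all populations, using |log2 fold change| > 1 initially. This is the most valuable step, because recurrence in unrelated cells exposes suspects that no fixed list anticipates.

3. **Inspect the hits.** Add isolated, unrelated genes to `exclude`. Retain organized programs, such as an interferon response, because they may be biological.

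4. **Filter the subset's variable features before scaling and PCA.** Request 3,000 with `FindVariableFeatures`, then set `VariableFeatures(x) <- head(setdiff(VariableFeatures(x), exclude), 2000)`. The counts remain available for inspection.

5. **Run the clustering with and without the filter.** Examine loadings, markers and each cluster's library makeup, since a true state should hold together without the suspects. Be equally wary of those genes in differential expression.

6. **For mixed-sex pools, call sex from Xist and Y-linked counts.** Condition-specific clusters should include both sexes. One restricted to a single sex and library, with stress genes such as Cdkn1a and Fkbp5 also appearing in another cell type, may trace to one animal or its handling. Consider removing it, and document any removal.

The four named genes were chosen on observational grounds, and step 5 shows whether they matter in your data. Omitting them loses little unless you study them. Aging and systemic treatments can also produce shared shifts, which only replicated libraries can reliably tell from batch.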